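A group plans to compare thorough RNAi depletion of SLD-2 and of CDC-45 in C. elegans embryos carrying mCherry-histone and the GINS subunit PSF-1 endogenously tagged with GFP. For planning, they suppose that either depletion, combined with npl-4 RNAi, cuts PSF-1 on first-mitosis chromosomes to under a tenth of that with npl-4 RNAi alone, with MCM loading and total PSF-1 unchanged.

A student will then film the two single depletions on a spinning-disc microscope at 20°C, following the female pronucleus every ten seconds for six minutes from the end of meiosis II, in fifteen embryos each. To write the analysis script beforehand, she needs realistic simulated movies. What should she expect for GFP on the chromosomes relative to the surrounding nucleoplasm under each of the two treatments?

The simplest expectation is no chromosomal enrichment under either treatment, since both remove over nine tenths of the mitotic signal. Unchanged MCM loading and total PSF-1 exclude failed licensing or loss of the reporter as explanations. Weaker npl-4 knockdown in a double RNAi could also lower that signal, but both targets are required for replication, so a real loss of helicases is the more natural reading.

The reference measurement, however, comes from a different stage. With NPL-4 depleted, mitotic PSF-1 marks stable CMG helicases that were assembled earlier and could not be removed. The movies cover the start of S phase, when GFP can also mark GINS held at origins in unfinished complexes. Such complexes could be visible after meiosis yet fall apart before mitosis without needing NPL-4. Equal mitotic losses therefore need not mean equal early recruitment.

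For CDC-45, this distinction probably changes little. It is a structural part of the helicase and helps hold GINS against MCM, so thorough depletion should leave little bound PSF-1.

For SLD-2, it matters more. Budding yeast needs Sld2 to deliver GINS, which would suggest another blank movie. Animals, however, use DONSON, called DNSN-1 in worms, together with TopBP1 for that delivery, and the vertebrate Sld2 relative RECQL4 acts after GINS arrives. Worm embryos lacking SLD-2 retain both this delivery machinery and CDC-45, which favours recruitment followed by failure to mature into stable helicases.

She should expect a chromosome to nucleoplasm ratio near one after CDC-45 depletion, and an early ratio above one after SLD-2 depletion, probably fading as the chromosomes decondense. Confidence is fairly high for CDC-45 but only modest for SLD-2, where the forecast is inferred from mechanism. The simulated SLD-2 enrichment should therefore vary in height and duration, down to none, so that the script does not presuppose it.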